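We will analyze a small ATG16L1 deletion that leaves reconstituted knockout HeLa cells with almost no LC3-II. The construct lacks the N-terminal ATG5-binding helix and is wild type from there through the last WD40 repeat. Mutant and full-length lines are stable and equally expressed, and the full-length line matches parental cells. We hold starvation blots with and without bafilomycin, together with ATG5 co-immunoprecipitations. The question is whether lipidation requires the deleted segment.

The analysis will be a standard comparison of mutant, full-length rescue and knockout. Small ATG16L1 deletions can mislead when they cut into the WD40 propeller, because the remnant can disable distant functions, including FIP200 binding, and do more harm than removing the domain altogether. This deletion lies at the opposite end and leaves the propeller complete, so no WD40 deletion control is needed.

For each independent experiment, we will normalize LC3-II to loading and calculate flux as the bafilomycin value minus the matched value without bafilomycin. We will report differences between lines with confidence intervals, treating experiment as a blocking factor. Recovered ATG5 will be divided by the amount of ATG16L1 precipitated.

Flux near the knockout level, together with lost ATG5 binding, will be read as a requirement for this helix, consistent with its known role.

Because ATG16L1 mutant phenotypes have varied between laboratories, the analyst should verify the rescue and knockout controls on each blot and confine the conclusion to these cells.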